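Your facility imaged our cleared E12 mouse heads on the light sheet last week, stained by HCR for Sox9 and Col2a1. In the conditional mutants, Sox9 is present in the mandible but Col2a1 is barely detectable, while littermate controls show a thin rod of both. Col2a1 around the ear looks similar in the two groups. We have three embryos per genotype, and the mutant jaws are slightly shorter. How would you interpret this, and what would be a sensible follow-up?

My best bet is that mutant cells reach the Sox9-positive stage but stall or lag in forming Meckel's cartilage. Normal ear Col2a1 argues against staining failure, although your Cre may spare that region. Three embryos per genotype makes this suggestive.

- Repeat at E13.5, with Alcian blue at E14.5, using about five embryos per genotype from three litters, staged by limb shape. Recovery indicates delay, while persistent loss indicates a block.
- Measure Sox9 volume and intensity in your existing stacks, normalizing intensity to the ear. A small or diffuse domain suggests defective condensation, so add EdU and cleaved caspase-3.
- If the rod looks normal, stain sections for SOX9 protein, Sox5, Sox6 and Acan to locate the block.

If Sox9 itself is floxed, check whether the probe detects the deleted allele's remaining transcript.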